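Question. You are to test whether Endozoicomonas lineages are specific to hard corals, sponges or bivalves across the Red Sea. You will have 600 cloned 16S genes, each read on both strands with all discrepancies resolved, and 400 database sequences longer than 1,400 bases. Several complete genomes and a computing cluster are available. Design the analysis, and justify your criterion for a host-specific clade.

Model answer. Base-calling errors could generate false variants, but reading both strands makes them a minor concern.

Accuracy does not ensure that sequences are comparable, however. A gene held in several copies has two sources of variation: differences between organisms, and differences between the copies. If each record is an arbitrary copy, the tree confounds the two. In this survey, one symbiont could be counted as several, and an accidental association between copy type and host could create specificity or mask it. Diversity would tend to be overstated, although the size of the error can't be predicted.

Endozoicomonas can carry divergent 16S paralogs, so I would first align all 1,000 sequences with each copy from the genomes. Blocks that distinguish copies in one strain and reappear in others would define the types. I would classify the 400 references as well as the 600 clones, and exclude ambiguous sequences. I would keep the type commonest among references, allowing for perhaps a third of the data to fall outside it, and examine any substantial second type separately.

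After realigning with Hahella and Zooshikella, I would infer maximum-likelihood and parsimony trees, each with 1,000 bootstraps, and a converged Bayesian tree. These can disagree on around two-thirds of splits despite filtering, so no one tree is sufficient. My criterion is a clade confined to one broad host group that remains in the strict consensus, ideally with members from several individuals, sites and studies.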